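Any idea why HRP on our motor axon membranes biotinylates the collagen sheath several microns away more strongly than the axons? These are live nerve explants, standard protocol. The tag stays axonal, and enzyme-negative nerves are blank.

My best bet is that you are making too many phenoxyl radicals. Under standard conditions they can label matrix microns away, probably because they saturate nearby targets and diffuse onward. Your blank controls argue against endogenous peroxidase or biotin, but cannot establish proximity.

I'd consider these causes, in order:

1. Excess radicals reach the sheath, which is rich in reactive residues. Titrate the probe through 500, 50, 20 and 10 µM, or shorten the peroxide pulse to 15 seconds. Quench immediately with fresh 10 mM ascorbate, 5 mM Trolox and 10 mM azide. A shift of biotin to the axons would support this explanation in your nerves. Choose conditions giving a high ratio of axon to sheath signal with reliable detection, and titrate again if the preparation changes.

2. HRP is shed without its tag, or released by damaged axons, and trapped in the matrix. Shorten the time between dissection and labelling, wash in several changes of fresh buffer, and discard the cut ends. If shedding happens in vivo, you may need a different linker or anchor.

3. Substrate reaches the axons poorly. The perineurium is a diffusion barrier, particularly for impermeant probes. If titration fails, desheath or slit the nerve and try 30 to 60 minutes of probe preincubation before adding peroxide.

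4. Detection favours the sheath. Collagen offers abundant, accessible protein, while streptavidin may barely enter a whole nerve, exaggerating the contrast. Staining cryosections removes that bias.

Alongside the titration, stain transverse sections for HRP itself, the tag and biotin. If these are fly nerves, ordinary anti-HRP recognises endogenous neuronal glycans, so use dilute fluorescent tyramide briefly on lightly fixed sections from unlabelled nerves to locate the activity instead. Enzyme in the sheath supports release.

For proteomics, the fallback is to remove the sheath after quenching and compare against a secreted HRP control.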